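Cells of different kinds often share a molecular feature, and the overlap goes unnoticed until someone looks somewhere new. The surface protein CD4 separates helper T cells from B cells in mice. In the rat spleen's marginal zone, most B cells also display it and can be miscounted as T cells.

In fruit flies, a genetic tool meant to stimulate brain neurons can raise sleep and then lower it, as though a need had been satisfied. The second phase probably comes from nerve cord neurons that the tool also reaches. In both fields, one population receives credit for another.

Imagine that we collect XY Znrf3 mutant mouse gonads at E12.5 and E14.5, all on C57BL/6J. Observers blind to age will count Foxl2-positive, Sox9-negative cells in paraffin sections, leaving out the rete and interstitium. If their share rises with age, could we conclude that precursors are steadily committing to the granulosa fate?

That inference lets a staining pattern stand for a fate in a disturbed organ, where other cells can add to the total. Foxl2 takes the place of CD4, and supporting-like cells that of the B cells. These expand in the mutant, acquire ovarian expression and seem to extend well past the rete. The count overstates commitment, and they could account for some or all of the rise.

At both ages, co-stain Pax8 and record Foxl2/Pax8 cells separately, including at the poles. Use negative-control background as the cutoff, since the cells richest in Foxl2 have the least Pax8. No known marker gives a clean split, so the trend remains tentative until single-cell RNA sequencing, with age- and strain-matched controls, counts granulosa cells, supporting-like cells and precursors separately.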